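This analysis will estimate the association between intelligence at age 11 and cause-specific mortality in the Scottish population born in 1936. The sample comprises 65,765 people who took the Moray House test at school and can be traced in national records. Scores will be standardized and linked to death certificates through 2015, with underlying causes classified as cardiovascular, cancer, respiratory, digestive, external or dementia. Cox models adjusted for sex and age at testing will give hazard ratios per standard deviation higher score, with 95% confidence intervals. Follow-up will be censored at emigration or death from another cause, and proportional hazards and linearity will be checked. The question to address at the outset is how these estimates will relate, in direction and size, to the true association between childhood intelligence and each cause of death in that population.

Your hazard ratios respond to how the rate of each certified cause varies with one test score. If there were no association, they should sit near one, since certifiers do not know childhood scores.

Missing children could distort this, but 65,765 is the large majority of the birth year and spans nearly the full ability range. Absence, failed tracing or emigration would have to depend strongly on both score and later cause of death to change the picture, which is unlikely.

Measurement error could hide some signal. With test reliability of roughly 0.9, a true ratio of 0.75 would appear as about 0.76 to 0.77. Miscertification also blurs causes somewhat, especially dementia, although missed cases mainly cost precision unless recording depends on ability. Smoking and social class may explain part of the association, but they do not invalidate it as an association.

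I would expect your estimates to have the right direction and be close to the true cause-specific associations up to age 79, with slight attenuation towards one. Most should be below one, probably most clearly for respiratory, cardiovascular and digestive deaths, with a weaker association for cancer overall and a less precise one for dementia.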